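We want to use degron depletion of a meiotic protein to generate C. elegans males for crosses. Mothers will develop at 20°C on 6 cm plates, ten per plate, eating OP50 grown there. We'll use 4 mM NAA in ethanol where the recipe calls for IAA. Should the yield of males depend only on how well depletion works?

You're raising the food on the inducing chemical, and any production process looks inefficient when underfed. Fecal bacteria barely copy DNA in their own diluted supernatant, probably because it can't sustain them, yet do so with rich broth. Likewise, mothers on scant lawns could produce fewer offspring, including males, and you might discard a useful strain.

Ethanol-dissolved NAA offers no expected escape from IAA's lawn problem. At 4 mM, both give poorer lawns than the water-dissolved salt K-NAA, although how much poorer, and why, is unknown. Count form and solvent among your variables. Before scaling up or giving up, compare lawns and pilot male yield on both K-NAA and IAA, with matching solvent and untagged controls, because phenotypes can differ and neither auxin always performs better.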